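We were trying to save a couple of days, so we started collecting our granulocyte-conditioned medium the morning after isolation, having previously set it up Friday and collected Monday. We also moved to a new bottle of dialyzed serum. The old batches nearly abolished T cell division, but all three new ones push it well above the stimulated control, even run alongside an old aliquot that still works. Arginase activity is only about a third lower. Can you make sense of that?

The shorter conditioning is the likeliest cause. Neutrophils can release a T cell stimulant within minutes, while their arginase needs two to three days to deplete arginine enough to override it. Your activity assay only measures capacity, and two thirds of the activity for a quarter of the time gives roughly a sixth of the arginine consumption. The working old aliquot clears your T cell assay.

1. Test timing first by splitting one prep between overnight and Friday to Monday collection, in both sera if possible, with cell-free controls. Measure remaining arginine. If only long conditioning suppresses, return to it.
2. The new serum is less likely, but could supply the boost or extra arginine. If its cell-free control stimulates, or the effect follows the bottle, change lots.

Meanwhile, add 1 mM arginine to an old aliquot. I'd expect an overshoot, meaning the stimulant was there all along, while no rescue suggests another inhibitor released by dying cells over the weekend.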